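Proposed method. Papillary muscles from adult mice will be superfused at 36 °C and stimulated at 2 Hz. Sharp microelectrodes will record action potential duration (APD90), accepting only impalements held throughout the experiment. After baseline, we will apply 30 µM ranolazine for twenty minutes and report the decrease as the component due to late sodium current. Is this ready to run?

Review. Variation between recording sites would ordinarily be a worry, but continuous impalement takes care of it.

What remains is that one compound at one dose defines the component. Inhibitors often reach relatives of their target, and a relative with the opposite influence can cancel or invert the response. High doses of the cell-cycle inhibitor atirmociclib, for instance, bring back proteins that lower doses suppress, probably by hitting related enzymes.

Here, any block of repolarizing channels would make late current seem smaller than it is. In isolated mouse ventricular myocytes at 1 Hz, 30 µM ranolazine inhibits late current yet prolongs APD90. Other currents are presumably affected, even though its known off-target, IKr, is minimal. The more selective eleclazine shortens APD90 even in normal cells. Intact muscle at 2 Hz may differ, so check before starting:

1. Pilot 10 µM eleclazine, 30 µM ranolazine and time-matched vehicle in separate muscles.
2. Verify late current inhibition at both concentrations in voltage-clamped myocytes.
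3. Compare percentage changes in APD90. If the drugs disagree, suspect ranolazine's additional targets and base the estimate on eleclazine.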